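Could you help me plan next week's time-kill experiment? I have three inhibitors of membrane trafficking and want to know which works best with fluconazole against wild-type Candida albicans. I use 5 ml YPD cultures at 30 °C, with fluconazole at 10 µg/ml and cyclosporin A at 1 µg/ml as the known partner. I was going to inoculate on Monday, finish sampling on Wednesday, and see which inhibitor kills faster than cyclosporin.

Keep the cultures until Thursday, because the 72 h count should decide your ranking. Survivors of fluconazole plus cyclosporin can be multiplying again by then, while a partner that was no faster may leave almost nothing to plate. Support for this pattern is limited, so watch for it in your own control. It would not mean that the assay had failed.

On Monday, set up replicates near 10⁵ CFU/ml and plate the starting samples. Include untreated and single-drug tubes and, if possible, fluconazole with 15 µg/ml brefeldin A as a standard for durable killing.

On Tuesday, Wednesday and Thursday, sample every tube, however clear it looks. Wash the cells and plate 100 µl undiluted, plus a wide dilution series, on drug-free agar.

When the colonies have grown, subtract Thursday's log₁₀ CFU/ml from Monday's and rank by the difference. Look for at least three logs, since merely beating a regrown cyclosporin culture proves little. Report Tuesday's kill and any rebound separately. If two inhibitors both finish below 10 CFU/ml, call them tied and retest at lower doses.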